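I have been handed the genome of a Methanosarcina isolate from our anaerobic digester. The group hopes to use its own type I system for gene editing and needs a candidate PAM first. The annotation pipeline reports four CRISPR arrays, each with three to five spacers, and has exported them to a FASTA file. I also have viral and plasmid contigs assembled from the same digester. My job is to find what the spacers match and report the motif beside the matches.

Everything downstream depends on where the software cut those spacers. With so few repeats per array, degenerate outer copies could shorten the consensus, leaving some repeat attached to every spacer. All four arrays could agree and still be wrong.

What would that cost me? Each stray base mismatches a real target three times in four, so k bases add about 0.75k mismatches. Six would add four or five, and a strict filter would discard the target. At the 5′ end they would also cover the PAM position, which no wider flank would bring back. So I must compare the spacers with each other before I search.

I will pull the arrays with their surrounding DNA, group them by repeat family, and orient them from transcription data or a characterized related repeat. Then I will stack the distinct spacers flush at their 5′ ends, and again at their 3′ ends, recording the commonest base's frequency in each column. Several nearly invariant terminal columns suggest repeat, and the point where conservation collapses gives k. One conserved base could be chance or acquisition bias, so it stays.

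Any such block goes back to the adjoining repeat, and I will extend the outermost repeat equally, even if it diverges. The internal repeats should then agree with each other and with any characterized relative. If the ends already vary and the repeats are full length, I change nothing. I will also align the gaps between neighboring arrays for overlooked repeats and spacers.

Only then will I search the contigs, excluding CRISPR arrays. I will extend hits to full spacer length, filter mismatches, take ten bases from each side on the spacer-matching strand, remove redundancy, and plot both flanks.

I want a motif touching the protospacer's 5′ end, backed by several independent spacers. Mismatches piled at one end would send me back to the boundaries, and a 3′ motif to the orientation. The PAM remains provisional until we test interference.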